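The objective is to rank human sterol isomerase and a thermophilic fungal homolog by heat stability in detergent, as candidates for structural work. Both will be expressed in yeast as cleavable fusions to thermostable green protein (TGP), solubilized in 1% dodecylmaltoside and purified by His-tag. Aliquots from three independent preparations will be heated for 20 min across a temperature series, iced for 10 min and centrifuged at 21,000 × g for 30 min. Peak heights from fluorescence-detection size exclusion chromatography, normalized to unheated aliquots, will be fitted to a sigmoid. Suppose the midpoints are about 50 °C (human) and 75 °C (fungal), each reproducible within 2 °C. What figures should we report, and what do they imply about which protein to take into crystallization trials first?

Each midpoint marks the temperature at which half the fusion is lost from the soluble, monodisperse peak after 20 min of heating. It is an apparent melting temperature specific to these conditions.

Attached TGP could shift either value relative to the cleaved protein. To reverse the ranking, however, it would have to favour the fungal protein over the human one by more than 25 °C. Both homologs carry the same independently folding tag in the same detergent, so any shifts are likely to be roughly a few degrees and in a similar direction. TGP also stays fluorescent well enough to report at these temperatures, and any loss at the hot end would understate the fungal advantage. The gap is more than ten times the variation between preparations.

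We will report apparent melting temperatures of about 50 °C for the human fusion and 75 °C for the fungal fusion in dodecylmaltoside, each reproducible within 2 °C across three preparations. The fungal homolog is clearly more heat-stable and goes into crystallization trials first.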